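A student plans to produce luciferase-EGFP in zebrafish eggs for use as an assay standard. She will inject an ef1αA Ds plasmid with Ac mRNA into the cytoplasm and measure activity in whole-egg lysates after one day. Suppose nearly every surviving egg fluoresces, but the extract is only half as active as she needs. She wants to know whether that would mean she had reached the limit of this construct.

**1. Would widespread fluorescence show that the yield was at its limit?**

No. It would show that most survivors express some reporter, which can be true even when they make little. She would also have tried only one injection site. In Cab medaka, an ef1αA Ds plasmid with Ac mRNA gives three to four times more luciferase activity per unit protein in day-old fluorescent eggs when injected into the yolk instead of the cytoplasm. The extra probably comes from protein outside the embryo proper, which whole-egg lysis collects. The cytoplasm remains better for expression in the embryo's own cells, but she needs only extract.

**2. Would moving to the yolk make up her shortfall?**

It is worth trying, but the medaka gain cannot be assumed in zebrafish. Even in medaka it depends on the construct, as a β-actin plasmid gains nothing. She should treat lost yield from cytoplasmic injection as a risk to check, starting with the medaka recipe of 10 ng/µL ef1αA plasmid and 100 ng/µL Ac mRNA. She divides a clutch at the one-cell stage and injects 2–4 nL into the yolk of one group. A second group receives an equal volume in the cytoplasm, and a third receives nothing. She records the numbers injected, incubates for a day at 28°C, and lyses the fluorescent eggs and controls whole, keeping the buffer volume per egg constant.

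**3. How should she decide between the sites?**

For each lysate, she finds the total activity and subtracts the background for the same number of uninjected eggs. She then divides by the number originally injected, including any that died. This matters because survival can differ: in medaka it is roughly 70% for yolk and 80% for cytoplasm. After repeating on a few clutches, she should choose the site with more activity per injected egg and size her batches from that figure.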